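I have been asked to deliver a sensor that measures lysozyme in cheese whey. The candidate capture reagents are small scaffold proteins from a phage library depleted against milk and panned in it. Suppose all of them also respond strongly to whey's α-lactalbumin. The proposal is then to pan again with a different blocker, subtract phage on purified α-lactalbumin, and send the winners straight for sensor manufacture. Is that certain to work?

A list of winning clones comes from whatever escapes subtraction and then sticks to the target. Subtraction catches only some binders, and only those that recognise the form offered. With milk alone, lysozyme binders on an oligomer-prone scaffold can emerge binding immobilised, calcium-depleted α-lactalbumin about as well as lysozyme. If ours do that with the protein in whey, the sensor will misreport lysozyme.

So is the new selection guaranteed? No. It is the first thing to try, but nobody knows why such clones survive, and purified α-lactalbumin is still just one presentation.

I need a measurement between panning and manufacture. I'll obtain α-lactalbumin in the calcium state of our whey and compare every new lead's affinity for it with its affinity for lysozyme, including serum albumin and the parent scaffold as controls. Then I'll pre-incubate subsaturating binder with buffer, lysozyme, albumin or native α-lactalbumin up to about 100 µM, and test it on lysozyme wells with homologue-free blocker.

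I'll approve the reselection, but hold manufacture until a clone is competed by lysozyme and tolerates whey levels of α-lactalbumin.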